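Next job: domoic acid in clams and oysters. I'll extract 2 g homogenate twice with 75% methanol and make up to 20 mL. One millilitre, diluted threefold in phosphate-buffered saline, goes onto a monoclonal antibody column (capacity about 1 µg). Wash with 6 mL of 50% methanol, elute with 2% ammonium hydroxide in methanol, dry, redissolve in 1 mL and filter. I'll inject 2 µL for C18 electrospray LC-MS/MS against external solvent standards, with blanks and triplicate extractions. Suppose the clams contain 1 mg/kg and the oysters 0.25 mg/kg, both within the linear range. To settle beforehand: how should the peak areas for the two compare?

Let's follow the amounts. One millilitre of extract represents 0.1 g of tissue, so we load 100 ng from clams and 25 ng from oysters. That is at most a tenth of capacity, so saturation won't compress the difference.

Could methanol strip the analyte early? We load at about 25% and wash at 50%, which some antibodies tolerate poorly. However, both samples receive the same treatment well below capacity, so any fractional loss should be similar, lowering both areas while preserving their ratio. A pre-extraction spike would check absolute recovery.

The detector responds to ions with domoic acid's retention time and mass transitions, so toxin-free tissue should give essentially no peak. Co-eluting material could suppress ionisation, which solvent standards would not correct. But to turn fourfold into twofold, clams would have to lose half their response relative to oysters. After antibody cleanup and washing, with only 0.2 mg of tissue equivalent injected, that is unlikely.

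We should therefore expect clam peak areas about four times the oyster areas. At full recovery, the final solutions contain 100 and 25 ng/mL, giving 200 and 50 pg per injection.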